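An assay that needs an extra step loses whatever can't complete it. I've read two examples today. Kidney cells on chips can die without releasing more of the injury marker KIM-1. Release takes active shedding, which some compounds may suppress, so their damage goes unreported.

And in BioID, an enzyme attached to one protein marks its neighbors with biotin. A neighbor must also accept the mark, and some barely do, perhaps for lack of exposed lysines. They get scored as distant.

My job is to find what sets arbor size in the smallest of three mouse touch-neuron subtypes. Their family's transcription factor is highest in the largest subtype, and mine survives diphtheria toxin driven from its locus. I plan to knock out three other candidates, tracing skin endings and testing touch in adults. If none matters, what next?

I'd have excluded the family factor solely because my cells don't die. Dying is my equivalent of shedding or accepting biotin, and a quiet locus might never deliver the dose. I could be discarding the very regulator I want.

Spared cells can still depend on the gene. Retinal M1 cells outlive Brn3b-driven toxin, yet deletion shrinks them below their already small size and weakens entrainment. That justifies checking here. I'll back-label my neurons from skin and measure each cell's in situ intensity minus background, alongside knockout tissue. If they express the factor, I'll delete it, count cells and compare matched skin regions, predicting still smaller arbors and blunted touch responses.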